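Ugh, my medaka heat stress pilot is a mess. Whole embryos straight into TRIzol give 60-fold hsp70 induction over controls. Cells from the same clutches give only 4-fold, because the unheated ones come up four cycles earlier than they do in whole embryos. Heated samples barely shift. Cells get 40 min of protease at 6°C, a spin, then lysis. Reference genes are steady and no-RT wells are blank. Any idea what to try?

Your cell prep is probably inducing hsp70 in the controls, most likely during the digest, since cells can still switch on heat shock genes during cold dissociation. Four cycles is about 16-fold, which accounts for the drop from 60 to 4, with heated samples already near their ceiling. Any warming during the spin could add to it. Keep directly lysed embryos as your baseline.

To confirm the step, lyse unheated aliquots before digestion, after digestion and after the spin, alongside intact embryos held at 6°C for 40 minutes to test cold alone. If digestion is responsible, going colder may not be enough, so shorten it and add actinomycin D (try 5 µg/ml) after the heat treatment, before dissociating. If it's the spin, chill the rotor and lyse immediately. If cold alone does it, try a brief room temperature digest with inhibitor. Failing that, use nuclei from snap-frozen embryos, or whole embryos if bulk measurements will do.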